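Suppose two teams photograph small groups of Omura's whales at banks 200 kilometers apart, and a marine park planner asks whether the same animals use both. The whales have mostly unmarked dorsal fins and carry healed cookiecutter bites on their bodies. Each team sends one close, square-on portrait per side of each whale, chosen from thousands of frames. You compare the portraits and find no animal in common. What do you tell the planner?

Tell the planner to wait while you request the other frames. A claim of separation depends on your being able to recognize a traveler. Square-on portraits preserve fin outlines, but these fins say little. A healed bite is a hollow, and a slanting view may reveal it when the portrait shows apparently smooth skin.

So have both teams supply everything with readable detail, including distant, departing, and finless shots, and choose the best of each body region from each side and angle. Give focus 1, 4, or 9 and contrast 1, 3, or 9, lower being better. Their sum grades the scar picture: seven or less is good or excellent, ten is fair, and twelve or more is poor. Angle and fin visibility count only toward a second grade, used for fins.

Now tabulate scars by location and compare the banks again. Accept a plain-finned match when two examiners agree on multiple marks, at least one of them conspicuous.

The gain from slanting views has not been quantified, so count which matches needed them. And remember that finding none still cannot prove that no whale crosses.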